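In plasma sandwich assays for aggregates of a normally oligomeric protein such as p53, using one conformation-insensitive antibody for both capture and detection can make controls read almost as high as patients. That pair can also give the stronger signal on recombinant aggregates, so optimising on purified material can select the wrong pair.

Any same-antibody sandwich can count anything with two accessible copies of its epitope, so native dimers and tetramers may explain the high controls. Alternatively, anti-mouse antibodies in plasma may bridge the reagents. Either way, purified protein cannot reveal plasma background.

For p53, capture with DO-1 and detect with biotinylated PAb240, which binds an epitope exposed by unfolding. Expect about sixfold less patient signal than with DO-1 on both sides, but much better separation of glioblastoma patients from controls. An occasional control still reads high. Strongly positive patient plasma contains aggregate-sized material that binds both antibodies, but this design does not exclude unfolded monomers.

In a digital bead assay, use 20 µL plasma plus 80 µL diluent, which separates samples better than 5 µL plasma. Use 0.3 µg/mL detector and 150 pM streptavidin-β-galactosidase for good signal over background and a wide range. For a workable calibrator, activate 15 nm carboxylated silica particles with EDC and sulfo-NHS, then add 5 µL of each 1 mM PEG-spaced epitope peptide to 1 mL of 200 nM particles. Report concentrations as particle equivalents.

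The DO-1/PAb240 signal is raised in glioblastoma with either mutant or wild-type TP53, and also in IDH-mutant gliomas and in lung or breast cancer with brain metastases. The design's advantage shouldn't be assumed for other proteins or antibodies. For those, compare pairs on about ten cases and ten controls before committing a cohort, keeping the same-antibody pair as a candidate. This takes about one plate.

If controls read high in that comparison, retest a few with excess non-immune mouse IgG and, separately, with isotype-matched irrelevant capture beads. If IgG removes the signal or irrelevant beads reproduce it, improve blocking and compare again. Otherwise, native oligomers become more plausible, but size-fractionate the plasma before naming the species.

A same-antibody pair remains sound for detecting aggregates of a purified, normally monomeric protein in buffer. Recombinant aggregates remain useful for confirming that reagents work. In plasma, keep the same-antibody pair if it leaves controls near the blank and separates the groups. Otherwise, take the pair that separates them better, even if its signal is weaker.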